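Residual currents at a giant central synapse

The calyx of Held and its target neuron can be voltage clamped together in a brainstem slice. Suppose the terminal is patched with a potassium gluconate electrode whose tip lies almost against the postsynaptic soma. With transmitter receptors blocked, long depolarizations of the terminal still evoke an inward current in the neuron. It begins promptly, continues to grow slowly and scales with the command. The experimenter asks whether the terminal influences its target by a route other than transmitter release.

The customary argument is that a graded, time-locked response surviving receptor blockade must be nonquantal transmission. Its weakness is that no terminal is needed to produce one. If the presynaptic seal fails, positive commands can expel K+ from the electrode onto the neighbouring membrane, imitating both a fast electrical component and slow accumulation. Each block of sweeps must therefore be validated, with most weight on the first three steps.

1. Display the presynaptic current without leak subtraction, and divide holding voltage by holding current. A value near the resistance of the open pipette indicates failure. An intact terminal should lie well above 100 MΩ.

2. Examine ±10 mV steps at a potential where few channels are open. Membrane charging transients must be present, allowing for any capacitance compensation. An unsealed tip gives a rise limited only by the filter, and slow creep during large steps does not redeem it.

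3. Plot presynaptic current against voltage after correcting the pipette offset. Require nonlinear activation and look for tail currents. A straight line through the origin marks a lost seal. Judge the shape, since large currents occur in either case.

4. Measure the postsynaptic jumps at the start and end of the command. Symmetry favours the artifact.

5. Step the postsynaptic neuron by +10 mV and fit its slow relaxation. A time constant within about 10% of the evoked response's is further support for the artifact.

The last two signatures come from illustrative vestibular recordings, where K+ ejection was inferred, and may differ at this synapse. To check them, deliberately break the presynaptic seal at the end of an experiment, leave the tip in place and repeat the commands.

Discard failed blocks from the transmission analysis. A residual current merits study as signalling only when the simultaneous presynaptic record shows an intact terminal.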